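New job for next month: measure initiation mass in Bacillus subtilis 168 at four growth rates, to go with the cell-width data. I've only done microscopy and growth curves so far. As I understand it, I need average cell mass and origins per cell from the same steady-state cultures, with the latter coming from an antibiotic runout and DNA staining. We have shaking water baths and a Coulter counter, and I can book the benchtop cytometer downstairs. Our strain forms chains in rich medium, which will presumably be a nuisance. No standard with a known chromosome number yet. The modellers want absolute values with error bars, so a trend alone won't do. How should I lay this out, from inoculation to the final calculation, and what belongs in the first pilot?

Grow single colonies in four media, supplying tryptophan, for ten generations below OD600 0.3. Sample together for dry mass, Coulter counts, microscopy and runout (200 µg/ml chloramphenicol, about four hours). Fix in 70% ethanol, treat with RNase and stain with SYTOX Green.

Initiation mass per origin is mean cell mass divided by (mean origins × ln 2). Chaining cancels if mass and origins refer to the same particles, so count and stain identically sonicated samples. Take error bars from at least three independent days, adding dry-weight calibration uncertainty.

Pilot the fastest and slowest media, testing runout times, sonication, and whether counts change through lysis or division. Try slow-growing cells as a one- and two-chromosome standard, checked against fluorescent origin foci, which are also your fallback if runouts fail.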